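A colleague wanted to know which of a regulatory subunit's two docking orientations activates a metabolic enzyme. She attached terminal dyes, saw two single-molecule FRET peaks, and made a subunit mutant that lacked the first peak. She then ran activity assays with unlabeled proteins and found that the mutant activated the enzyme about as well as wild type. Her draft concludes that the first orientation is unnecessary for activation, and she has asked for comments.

The conclusion requires the first orientation to have been absent from the activity assay, and that has not been shown. The peak vanished in proteins carrying both a mutation and dyes. A terminal label can penalize one docking geometry enough to finish what a weak mutation started, while leaving both wild-type peaks visible. Activity may therefore be normal because the unlabeled mutant still docks mostly in the first orientation.

Before interpreting the rates, she should measure the mutant's orientations with and without labels by one independent technique. Force spectroscopy with defined attachment points would serve if the two geometries rupture differently. Wild type should ideally receive the same treatment, although it cannot predict the dye's effect on the mutant.

Taking f as the first orientation's share, she should compare the odds, f/(1−f), between samples. Lower odds in labeled than in unlabeled mutant would implicate the dyes. If that orientation is nearly absent without labels under the activity assay's conditions, her argument gains its missing support. If it remains common, she needs a more effective mutant.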